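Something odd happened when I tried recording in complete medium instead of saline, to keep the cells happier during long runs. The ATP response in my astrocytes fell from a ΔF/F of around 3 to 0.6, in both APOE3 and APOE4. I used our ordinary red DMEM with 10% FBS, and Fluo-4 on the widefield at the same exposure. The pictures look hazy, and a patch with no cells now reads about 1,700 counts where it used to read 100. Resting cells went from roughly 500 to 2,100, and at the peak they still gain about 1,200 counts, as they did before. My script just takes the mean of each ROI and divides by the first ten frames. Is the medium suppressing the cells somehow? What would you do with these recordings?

Your cells are responding just as before, and the apparent drop comes from background fluorescence that your script doesn't subtract. Resting signal above background is 400 counts in both conditions (500 minus 100, and 2,100 minus 1,700), so a rise of 1,200 gives a true ΔF/F of 3. Dividing by the uncorrected 2,100 gives your 0.6. The haze is probably from riboflavin, serum and phenol red, plus any leaked dye.

I'd keep the recordings and reanalyse them:

- Subtract the mean of a nearby cell-free region from each ROI, frame by frame, before calculating F0 and ΔF/F.
- Process the saline recordings the same way, since their uncorrected value is about 2.4.
- Check that no peaks saturated the camera, and be cautious comparing small events between media, because subtraction leaves the extra noise behind.

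If a field has no empty patch, use the background from another field in that dish at the same settings, or report ΔF alone.

For future long runs, HEPES-buffered saline with glucose is usually fine for an hour or two. Beyond that, use a low-fluorescence medium such as FluoroBrite DMEM, and supply CO2 or add 10 to 25 mM HEPES to hold the pH. If you're comparing genotypes, keep 10% FBS in the bath and ATP solution, since removing serum can raise APOE3 peaks to APOE4 levels within minutes in immortalized astrocytes. Your lines may differ, so compare both baths, and check for dye saturation if the genotypes match in serum. Add the ATP just before use, because serum enzymes degrade it.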